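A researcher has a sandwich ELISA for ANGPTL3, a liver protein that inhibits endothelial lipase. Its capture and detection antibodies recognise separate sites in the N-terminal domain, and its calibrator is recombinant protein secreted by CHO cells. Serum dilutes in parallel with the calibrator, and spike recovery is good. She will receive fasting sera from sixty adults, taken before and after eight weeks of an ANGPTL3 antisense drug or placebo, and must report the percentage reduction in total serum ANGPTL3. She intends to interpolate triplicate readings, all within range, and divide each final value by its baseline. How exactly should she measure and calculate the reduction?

ANGPTL3 circulates both intact and cleaved between its N-terminal and fibrinogen-like domains, so I first ask whether a change in cleavage could masquerade as knockdown. Both antibodies bind the N-terminal domain, meaning that they should detect the intact protein and its N-terminal fragment. That suits a total measurement, and the free C-terminal fragment need not be counted again.

Next I consider the calibrator. CHO protein may differ from serum protein in glycosylation, cleavage or oligomeric state, which could bias absolute concentrations. A constant proportional bias cancels when each final value is divided by its baseline, however. Parallel dilution supports that proportionality across concentrations, and good recovery argues against important matrix interference.

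Could treatment make the later sera behave differently in the assay? A therapeutic antibody might mask an epitope or retain its target in the circulation, but an antisense drug lowers hepatic synthesis and should do neither. Association with ANGPTL8 varies with feeding, but both samples are fasting, and I have no specific reason to suspect masking. All readings are within range, so a floor will not truncate the reduction. Baseline sera will have been stored longer, but the placebo group shares that difference, along with ordinary drift over eight weeks.

I am fairly confident that her method is sound, and she should go ahead. She should run each person's two samples on the same plate, interpolate the triplicates, correct for dilution and average them. Each person's percentage reduction is 100 × (1 − final/baseline), so a ratio of 0.30 means a 70 percent reduction. For each arm, she can put the geometric mean of the individual ratios into the same formula. The placebo-adjusted reduction is then 100 × (1 − drug geometric mean ratio/placebo geometric mean ratio), with its confidence interval calculated from the log ratios.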